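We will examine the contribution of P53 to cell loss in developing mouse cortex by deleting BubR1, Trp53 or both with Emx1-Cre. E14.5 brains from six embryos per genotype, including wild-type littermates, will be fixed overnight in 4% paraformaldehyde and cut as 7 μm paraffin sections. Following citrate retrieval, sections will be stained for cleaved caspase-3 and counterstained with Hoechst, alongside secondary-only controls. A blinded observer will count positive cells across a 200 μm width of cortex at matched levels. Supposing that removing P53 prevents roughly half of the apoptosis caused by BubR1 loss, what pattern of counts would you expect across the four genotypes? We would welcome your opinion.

A cortical progenitor begins expressing Emx1-Cre at around E10.5 and loses its BubR1 over the following divisions. It then leaves mitosis prematurely and missegregates chromosomes. Its daughters may activate P53 and die, or, without P53, continue dividing until some succumb by other routes. A dying cell carries cleaved caspase-3 for roughly hours before being cleared. Fixative penetrates a brain this small quickly enough to preserve that state, and new apoptosis during prompt dissection should be negligible.

One concern is that caspase-3 cleavage might not represent completed death. To create a false halving, P53 loss would have to halve the time cells remain stainable, or divert many into caspase-independent death. However, P53 acts mainly upstream of mitochondrial commitment, and cells with strong caspase-3 activation and condensed nuclei rarely recover. Execution and clearance should therefore be similar in both BubR1-deficient genotypes. The marker suits a question about apoptosis, and Hoechst provides a check on pyknosis.

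A second concern is that each progenitor's neighbours have been dying for several days, so the BubR1-deficient cortex will probably be thinner. A 200 μm strip of double mutant may contain more cells at risk. If it held a quarter more, for illustration, halving the death rate would give about 63% of the single-mutant count. Erasing the difference would require about twice as many cells. A smaller shift is more likely with only partial rescue, and the Hoechst counts allow it to be corrected.

The expected pattern is low, similar counts in wild-type and Trp53-only cortex, the highest counts with BubR1 deletion alone, and intermediate counts in the double mutant, still clearly above baseline. Purely illustrative values would be 2, 2, 60 and roughly 30 to 40 cells per strip, respectively. The design suits this comparison, and the remaining excess would indicate P53-independent apoptosis.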